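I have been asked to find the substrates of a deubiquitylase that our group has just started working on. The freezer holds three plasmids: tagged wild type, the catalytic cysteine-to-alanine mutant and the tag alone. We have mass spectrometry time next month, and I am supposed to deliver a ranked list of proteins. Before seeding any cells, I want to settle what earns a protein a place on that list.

My first instinct is to demand enrichment in mutant over wild type, since a dead enzyme should hold what it cannot cut. But this mutant can lose substrates that wild type binds, probably because free ubiquitin lodges in its active site. My rule would delete those proteins.

So wild type will be my main bait. I will test wild type against tag and mutant against tag separately, starting at twofold enrichment and a 5% false discovery rate. Passing either test earns a place.

Only then will I calculate log2(mutant/wild type), normalised to bait abundance. Positive values suggest trapping, negative values suggest a need for an intact or empty active site, and zero excludes nothing. Proteins consistently seen with wild type alone stay.

I also need a pilot ubiquitin blot that includes 8–17 kDa. Strong mono- or di-ubiquitin bands unique to the mutant would move those wild-type-only proteins to the top.

The evidence for plugging is thin, and other mutants do trap, so I will run both baits. Every favourite will still need binding confirmation and a deubiquitylation assay.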